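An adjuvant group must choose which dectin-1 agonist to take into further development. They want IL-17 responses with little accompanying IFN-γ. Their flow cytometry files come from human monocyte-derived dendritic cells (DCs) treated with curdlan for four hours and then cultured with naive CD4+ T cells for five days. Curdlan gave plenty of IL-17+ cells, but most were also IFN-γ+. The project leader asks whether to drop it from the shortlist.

The decision depends on whether the IFN-γ reflects curdlan or the culture schedule, so work out how a double-positive cell arises.

Dectin-1 first triggers IFN-β transcription. IFN-β induces integrin β8, whose protein takes roughly eight hours to appear and twice that to peak. Only then can integrin αvβ8 and the protease MMP14 release much active TGF-β, which holds back IFN-γ. T cells introduced at four hours therefore receive their first instructions without it, and the remaining days do not undo them. Later addition can turn a large majority of co-producers into a small minority. More donors would only repeat the bias.

Each step follows from this chain.

1. Because the delay matters most, prime DCs from the same donors for both 3 h and 48 h, with unstimulated controls. Culture them 1:1 with naive CD4+ T cells for five days and restimulate.
2. Because activation changes while total TGF-β stays level, follow it with reporter cells over time, including the moment of mixing. Acid-treated ELISA samples hide the change.
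3. If missing TGF-β is the cause, supplying it should suppress co-production. Give short-primed co-cultures 20 ng/ml active TGF-β1.
4. Conversely, 5 µg/ml blocking antibody against TGF-β receptor II should bring co-production back in long-primed cultures.
5. Because phenotype can shift at constant yield, report total IL-17+ frequency alongside the co-producer fraction, which equals double-positive cells divided by all IL-17+ cells.
6. Sort IL-17+ cells and compare the non-pathogenic markers IL10, MAF and PTGDS with the pathogenic markers IFNG, TBX21, IL1R1 and CXCL3.
7. If co-producers still dominate at 48 h, examine type I interferon, since both blocked signaling and excess IFN-β prevent TGF-β activation.

If longer priming and TGF-β1 both reverse the phenotype, the existing files do not justify dropping curdlan. Record the priming time with the recommendation. This mechanism rests on limited work with monocyte-derived DCs, so check the time course for each candidate, and remember that markers cannot establish behavior in vivo.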